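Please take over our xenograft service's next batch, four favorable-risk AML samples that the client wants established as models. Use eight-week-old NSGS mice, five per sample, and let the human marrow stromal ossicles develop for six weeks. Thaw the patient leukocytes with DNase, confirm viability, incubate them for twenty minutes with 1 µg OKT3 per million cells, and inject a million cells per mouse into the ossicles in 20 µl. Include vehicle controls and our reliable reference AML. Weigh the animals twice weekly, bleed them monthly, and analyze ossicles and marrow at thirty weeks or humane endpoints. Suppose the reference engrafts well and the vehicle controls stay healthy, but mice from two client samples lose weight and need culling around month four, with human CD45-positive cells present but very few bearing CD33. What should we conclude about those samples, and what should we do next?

Weight loss with human CD45-positive, mostly CD33-negative cells makes me think first of graft-versus-host disease from patient T cells that escaped OKT3. The timing fits, but I haven't shown that these are T cells. Removing T cells also removes control over the donor's EBV-infected B cells, which can grow into a lymphoproliferation over the same months and give the same wasting and staining. With OKT3 already in the protocol, I consider that a serious contender. The distinction matters because stronger T-cell depletion would help the first problem and could worsen the second.

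I can't exclude leukemia either. Favorable-risk AML includes t(8;21) cases, which can be dim for CD33 and express CD19, so even a B-cell marker could mislead me. That seems less likely across two samples, but I could discard a real model by overlooking it. NSGS mice can also develop macrophage-driven inflammation, although I would expect a larger CD33-positive population if that were the main cause.

Healthy vehicle controls argue against the ossicles or a colony infection, and the reference shows that the niche and injections work. Neither tests the lymphocytes carried in these particular samples. Nor can I conclude that the leukemias are unable to engraft, since favorable-risk disease often needs longer than the four months these mice survived.

I'll report both samples as not yet established, with probable lymphoid outgrowth, and hold off on passaging or repeating them while the other mice continue. From the culled animals, I'll stain marrow, ossicles and spleen for CD3, CD19, CD20, CD34, CD117 and light chains, with EBER on sections, and test the sorted human populations for each patient's leukemic fusion or mutation. Dominant T cells would mean repeating with CD3-depleted input, whereas EBV-positive B cells would mean depleting both CD3 and CD20 cells. Only an expanding blast population carrying the patient's lesion will go forward as an AML model.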